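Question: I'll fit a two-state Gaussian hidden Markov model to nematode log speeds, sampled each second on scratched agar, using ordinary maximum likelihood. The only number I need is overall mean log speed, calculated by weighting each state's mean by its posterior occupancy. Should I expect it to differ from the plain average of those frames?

Best answer: A prescribed model can displace its errors into fitted values, as when calling manganese zinc makes a crystal's metal site look partly vacant. Your Gaussians may well do this, converting outliers into switches and breaking up bouts.

But that matters only if the answer depends on which state receives each frame. Each state's mean is a posterior-weighted average, and every frame's weights sum to one. Weighting those means by occupancy therefore counts every frame exactly once, however poor the segmentation.

Expect the plain average, to numerical precision. Keep your Gaussian fit, multiply each mean by its occupancy fraction, and add the two.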